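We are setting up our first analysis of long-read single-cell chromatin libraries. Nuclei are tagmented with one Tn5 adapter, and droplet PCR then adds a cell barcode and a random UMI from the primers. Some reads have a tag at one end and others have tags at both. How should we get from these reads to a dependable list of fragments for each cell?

Build the pipeline to expect the same UMI at both ends of most doubly tagged reads, perhaps four in five. The chance estimate of 4^(−L) for length L assumes separate priming events. Your strands have complementary ends, however, and probably form brief hairpins that copy their own tags. Rejecting those reads could halve your yield.

1. Extract both tags and reverse-complement one. Reconcile the cell barcodes, setting aside pairs that cannot be reconciled.
2. Plot the edit distance between each read's UMIs, alongside distances for UMIs shuffled within cells. Look for a tall peak at zero and a smaller one resembling the shuffle.
3. Place a cutoff between them that admits sequencing errors but few shuffled pairs. Let UMIs correct each other only below it.
4. Retain matching, nonmatching and singly tagged reads, then deduplicate on cell barcode and insertion coordinates.
5. Confirm that matching reads have varied UMIs and inserts that align once. An insert followed by its reverse complement is an artifact.

The expected proportion rests on one platform, so measure yours. If matches are scarce, check orientation and extraction first.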